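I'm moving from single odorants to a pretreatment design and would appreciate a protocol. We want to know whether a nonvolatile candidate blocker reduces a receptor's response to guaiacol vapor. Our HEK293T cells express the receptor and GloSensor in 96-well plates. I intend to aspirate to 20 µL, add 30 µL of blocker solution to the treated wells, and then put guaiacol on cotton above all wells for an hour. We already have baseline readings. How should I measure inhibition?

Bring every well to 50 µL, with identical reagent and solvent concentrations, before exposing the plate. As drafted, your controls sit at 20 µL, where the peak may be only a third as large. A real blocker could appear useless or even stimulatory. Faster diffusion through the shallow controls will not compensate. Thin layers respond worse, possibly through water loss, osmotic stress or a smaller substrate supply.

Begin with a two-hour load at 37 °C, using 4% GloSensor reagent in CO2-independent medium. Make up both blocker and vehicle in that same mixture. Aspirate a few wells at a time and immediately add 30 µL of the appropriate solution, so that none waits under a thin film. Prepare unstimulated wells for both treatments too.

Next, position 7 mm cotton balls above the medium and let the plate settle inside the reader for 20 minutes. Apply 150 µL of aqueous guaiacol to the cotton, trying 100 µM first, and measure at five-second intervals for 60 minutes. Reserve some cotton for forskolin, which does not evaporate and so exposes any liquid carryover.

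Subtract the corresponding unstimulated trace from each stimulated trace. Using those corrected peaks, percent inhibition is 100 × (1 − blocker peak / vehicle peak). Look at the starting luminescence too, because a low baseline exaggerates fold responses.

Treat 50 µL as a starting point, since the supporting evidence is slim. With vehicle alone, try 20, 30, 40, 50, 60 and 70 µL, omitting any that touch the cotton. Correct each trace against unstimulated wells of its own volume, and express it as a percentage of the corrected 50 µL maximum. Compare peaks from at least three separate experiments. Alongside, dose forskolin into the medium at a constant final concentration. Weakness there at small volumes points toward the cells or sensor. Whichever volume you choose, use it for both treatments.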